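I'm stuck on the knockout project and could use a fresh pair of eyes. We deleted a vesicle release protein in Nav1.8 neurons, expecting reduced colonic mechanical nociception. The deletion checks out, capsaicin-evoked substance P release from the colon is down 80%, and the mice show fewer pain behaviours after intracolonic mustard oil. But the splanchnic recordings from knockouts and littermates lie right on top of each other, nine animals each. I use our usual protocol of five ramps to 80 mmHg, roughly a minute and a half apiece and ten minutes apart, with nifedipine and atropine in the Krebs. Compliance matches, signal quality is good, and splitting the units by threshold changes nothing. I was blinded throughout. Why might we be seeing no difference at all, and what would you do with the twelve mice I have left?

Your ramps are probably too brief to reveal the deletion. Ninety seconds to 80 mmHg evokes firing with little or no substance P contribution, so losing release should change little. Prolonged, high-pressure distension can recruit an NK1-dependent component, roughly a third of the response, even with nifedipine and atropine present. Your electrode also measures spikes upstream of the spinal synapse, so impaired central transmission could reduce pain behaviour with normal firing.

I would stop repeating this protocol and, assuming six mice per genotype, do the following:

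1. Pilot a prolonged ramp on spare wild types, keeping the blockers. At 1 mL/h, run two reference ramps to 40 mmHg, then one to 120 mmHg over about ten minutes. Normalise firing above rest to the second reference's peak increase. This exceeds physiological pressures and is not widely validated, so confirm that 10 µM aprepitant reduces firing against vehicle.
2. Measure visceromotor responses in all twelve, blinded, at 15, 30, 45 and 60 mmHg, using three 10 to 20 second distensions per pressure, a few minutes apart. This tests your mechanical nociception hypothesis directly, though only a large effect will show.
3. After recovery, record the prolonged ramp in all twelve, comparing pressure-response curves and compliance.

If the pilot fails, replace step 3 with brief ramps before and after mustard oil, which can sensitise firing through NK1. Alternatively, give a terminal noxious distension series and fix within minutes for thoracolumbar and lumbosacral dorsal horn pERK, piloting the staining first. Fewer labelled neurons would support reduced transmission.

If the distension reflex is normal too, glutamate release or Nav1.8-negative afferents may be carrying the signal, since losing substance P release does not establish loss of fast transmission. Dorsal root evoked currents in spinal slices would be the follow-up, so keep a breeding pair going.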